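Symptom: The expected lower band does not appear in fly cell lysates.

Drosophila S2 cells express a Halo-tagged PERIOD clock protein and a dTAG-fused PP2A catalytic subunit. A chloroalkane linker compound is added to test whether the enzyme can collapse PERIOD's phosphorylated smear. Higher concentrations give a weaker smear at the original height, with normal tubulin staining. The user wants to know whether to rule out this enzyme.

Likely cause: Halo-dTAG chloroalkanes can lower target abundance without detectable dephosphorylation, so this result cannot exclude the enzyme.

Check: Titrate the compound in cells with equal levels of active phosphatase, inactive phosphatase or tag alone. Score whole-smear intensity over tubulin separately from mobility. Weakening in all three indicates compound-driven depletion.

Remedy: Exchange Halo for bromoTAG and start with 100 nM non-covalent BDPIC for two hours. This pairing permits rapid TFEB dephosphorylation in human cells, but must be validated afresh for PERIOD. Accept only a shift requiring both compound and active enzyme.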